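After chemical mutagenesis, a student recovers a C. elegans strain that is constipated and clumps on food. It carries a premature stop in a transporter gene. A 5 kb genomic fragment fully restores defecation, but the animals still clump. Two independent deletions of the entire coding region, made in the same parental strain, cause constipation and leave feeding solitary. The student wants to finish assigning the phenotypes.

**1. When does rescue of only one phenotype call for much more flanking DNA?**

It does so when independent alleles and complementation tests tie both phenotypes to the gene. A compact fragment may then lack distant elements needed in some cells. One would start with overlapping fosmids reaching far upstream and downstream, and trim after obtaining rescue.

**2. Does that reasoning apply to this strain?**

No. Animals lacking the entire coding region remain solitary, so loss of the transporter does not explain the clumping. A second mutation from the mutagenesis is the likely cause. The 5 kb fragment already corrects the defect that belongs to this gene, and nothing suggests that it lacks necessary regulation.

**3. What should the student do next?**

The student should complete an ordinary rescue experiment with the 5 kb fragment, scoring defecation in at least three independent lines with at least three assays each, alongside marker-only controls. Outcrossing the original strain should separate clumping from the stop allele, after which clumping can be mapped as its own trait.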